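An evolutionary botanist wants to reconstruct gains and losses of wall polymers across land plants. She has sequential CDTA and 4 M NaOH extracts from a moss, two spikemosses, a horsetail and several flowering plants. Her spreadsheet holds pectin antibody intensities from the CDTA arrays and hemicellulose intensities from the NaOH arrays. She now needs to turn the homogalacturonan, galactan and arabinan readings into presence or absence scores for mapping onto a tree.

Probe the NaOH extracts with every pectin antibody, including JIM5, before scoring any absence, and start with the spikemosses. The reason follows from how the readings arise.

1. Let a fixed mass of wall contain an amount E of an epitope. CDTA releases a fraction c, NaOH then releases a fraction n of the original amount, and 1 − c − n remains behind.

2. For unsaturated spots representing equal starting wall mass, the signals are roughly C = a × c × E and N = b × n × E. The factors a and b describe how well material from each extract sticks to the membrane and binds antibody.

3. Comparing C between species therefore compares E only if a × c is similar. In most land plants examined, CDTA releases pectin readily. In spikemosses, c is small for all three epitopes, so C can approach zero despite a substantial E. The tree would then show a false loss.

4. Omitting JIM5 from NaOH assumes that ester removal makes b zero. Yet JIM5 can still detect homogalacturonan after 4 M NaOH. Run it with LM5 and LM6, and add LM19 for unesterified homogalacturonan, since JIM5's response after alkali varies between labs.

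5. Calculate the alkali share, N / (C + N), for each antibody and species. Since a and b may differ, this is not a mass fraction. Nor can N reveal native esterification. Evidence beyond one spikemoss is tentative, so test both extracts in every unverified lineage, including the horsetail, and drop one only if it is consistently negligible.

6. Confirm surprising positives by pretreating arrays with increasing doses of an enzyme specific to the polymer. Genuine signal should fall relative to buffer controls.

7. Score an epitope as present if either extract gives genuine signal. Two blanks still leave the unextracted fraction unknown, so measure sugars in the starting wall, both extracts and the residue, and immunolabel sections before proposing a loss.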